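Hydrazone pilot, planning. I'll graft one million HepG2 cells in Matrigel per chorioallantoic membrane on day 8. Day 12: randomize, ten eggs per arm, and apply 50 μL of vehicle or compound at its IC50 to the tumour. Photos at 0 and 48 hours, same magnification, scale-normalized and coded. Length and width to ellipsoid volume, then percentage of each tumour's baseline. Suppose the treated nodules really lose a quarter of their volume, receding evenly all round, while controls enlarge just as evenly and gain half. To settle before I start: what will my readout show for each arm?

If I imagine this pilot giving me the wrong answer despite good vehicle controls, coding and scale normalization, the step I would go back to is turning a flat photograph into a volume. None of those safeguards checks whether a nodule is an ellipsoid, and I never measure its depth.

Suppose I use length times width squared times π/6, and the nodule is really a flattened dome. I could overestimate its volume twofold. But I divide each tumour by its own baseline, so that factor cancels as long as the shape stays the same. To erase a true loss of a quarter, the factor would have to grow by a third between photographs, as it might if a nodule flattened and spread. Here the nodules recede or enlarge evenly, so depth changes in proportion to length and width, and the shape error drops out.

Could I instead be misplacing the edge? A volume ratio of 0.75 means each dimension falls to its cube root, about 0.91, while a ratio of 1.5 means each rises to about 1.14. For a nodule roughly 4 mm across, that is a loss of about 0.4 mm or a gain of about 0.6 mm. Both are resolvable in calibrated photographs. A 0.1 mm error in both diameters would shift one volume estimate by roughly 8%, which adds scatter, but hiding the shrinkage would take a consistent 10% overestimate of the diameters at 48 hours. Nothing here gives me a reason to expect that.

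So I expect my readout to show the real changes: treated tumours at about 75% of baseline and controls at about 150%, with some scatter between eggs. That is a gap of about 75 percentage points, with the treated arm ending at half the relative volume of the controls.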